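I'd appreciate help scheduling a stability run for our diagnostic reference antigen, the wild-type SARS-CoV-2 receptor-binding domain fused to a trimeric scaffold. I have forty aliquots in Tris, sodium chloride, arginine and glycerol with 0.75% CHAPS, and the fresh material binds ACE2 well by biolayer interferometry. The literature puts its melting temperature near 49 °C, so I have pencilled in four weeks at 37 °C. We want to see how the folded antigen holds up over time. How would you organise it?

The biggest change I would make is to plan for about 25 °C. Your 49 °C figure applies without detergent. In a formulation like yours the midpoint is close to 37 °C, so roughly half your antigen would be unfolded as soon as it warmed up.

CHAPS is the probable cause, although differences in pH and salt have not been excluded. Experience with other proteins is mixed, and some become more stable in detergent, so verify the shift yourself.

1. Trace any melting temperature you rely on to its construct and buffer, including the detergent concentration.

2. Follow tryptophan fluorescence from 20 to 95 °C in your formulation and in a matched sample lacking CHAPS. Plot the barycentric mean wavelength. Read Tm at the steepest part of the first transition, and note where the trace first departs from baseline.

3. Choose a temperature below that departure, starting 10–12 °C under Tm. Assuming two states, the fraction unfolded is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), where temperatures are in kelvin and R is 8.314 J/mol/K. Taking 300,000 J/mol for ΔH as an illustration, a 5 °C gap leaves about 13% unfolded and a 10 °C gap about 2%.

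4. If the fluorimeter is unavailable, use 25 °C. Don't assume that the low thirties are safe. Even stabilised versions of this antigen melt at only about 43 °C in CHAPS, leaving little room at 37 °C.

5. Pull aliquots on days 0, 1, 3 and 7, then weekly, and measure ACE2 binding beside a reference kept at −70 °C. Suspect excessive warmth if binding falls early. Steady binding needs the melting curve to support it, because protein may refold before you assay it.

Finally, don't treat an absence of aggregates as evidence of folding. Binding can deteriorate weeks before they become visible.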